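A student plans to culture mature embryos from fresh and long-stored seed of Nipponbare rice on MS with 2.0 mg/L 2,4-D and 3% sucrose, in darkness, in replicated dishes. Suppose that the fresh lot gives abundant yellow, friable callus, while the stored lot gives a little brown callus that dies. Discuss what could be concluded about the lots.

Model answer: The material is being judged by its response to one conventional recipe. That misleads when the recipe is unsuitable for the species, since even sound material then fails. Mature Catalpa bungei embryos are an example. For unknown reasons they give dying brown callus on 2,4-D with little cytokinin, and need a different approach, such as green callus raised on cytokinin-rich MS, moved to DKW medium and returned to MS.

These embryos, however, are Nipponbare rice, for which 2,4-D induction from mature seed is a textbook method and yellow, friable callus is the right tissue to select. The fresh lot's response would agree with that. The ordinary reading stands: the stored lot has the poorer capacity to form callus. The student should use the fresh lot and keep the medium.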